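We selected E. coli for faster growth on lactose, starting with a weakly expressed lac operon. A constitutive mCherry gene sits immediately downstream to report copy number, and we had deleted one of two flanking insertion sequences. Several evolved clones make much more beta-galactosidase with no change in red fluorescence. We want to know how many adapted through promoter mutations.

Counting them all as promoter mutants could include amplifications. Duplications still form without repeats, and can outnumber the few useful substitutions. Selection rewards extra lac copies but gives nothing for mCherry, so a duplication ending between them is favored and can expand. Ancestral red fluorescence therefore fits either one lac copy or many.

It follows that you must measure lacZ itself. Run qPCR against a distant single-copy locus, taking ΔCt as lacZ Ct minus reference Ct. With efficiencies near 100%, copy number is 2^(ancestral ΔCt − clone ΔCt). Sequence the same clones' promoters before counting.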